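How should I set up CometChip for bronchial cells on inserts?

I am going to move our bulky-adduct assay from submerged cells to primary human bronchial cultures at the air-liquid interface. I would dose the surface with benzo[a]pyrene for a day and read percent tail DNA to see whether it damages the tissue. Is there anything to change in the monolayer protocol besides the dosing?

Tail DNA in this assay reflects whatever the repair inhibitors do on their own as well as the adduct damage they reveal. In air-liquid interface bronchial cultures, the customary 1 mM hydroxyurea plus 10 µM cytarabine raises damage even with vehicle alone, so copying your monolayer recipe inflates the baseline.

Cut both fourfold. Supply 0.25 mM hydroxyurea and 2.5 µM cytarabine from the basal side throughout the 24 hours. Controls should sit near 20% tail DNA, and apical benzo[a]pyrene shows up from roughly 0.57 µg/cm². For a 0.33 cm² insert, deliver it in 25 µL of buffered saline containing 0.5% DMSO.

Resist removing the inhibitors altogether. They hold excision repair intermediates open as breaks, and without them even 1.14 µg/cm² looks negative.

Your donor and medium may shift things, so begin with a brief titration around those concentrations, including zero. Look for a clear positive control, no extra cytotoxicity and vehicle values no higher than 20–30%. Then run your series, reading each arm against its own vehicle.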